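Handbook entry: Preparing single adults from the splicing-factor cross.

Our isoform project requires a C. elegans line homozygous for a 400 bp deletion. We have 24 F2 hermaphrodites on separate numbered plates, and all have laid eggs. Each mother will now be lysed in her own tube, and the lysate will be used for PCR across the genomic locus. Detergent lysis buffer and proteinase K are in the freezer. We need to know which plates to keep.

Warm digestion with detergent and proteinase K is a problem when the goal is to purify intact RNA. It can fragment RNA without lowering yield, so worms for that purpose are bead-milled with no predigestion. Here the template is genomic DNA, which survives digestion well enough for PCR. Use the ordinary lysis.

1. Thaw buffer containing 50 mM KCl, 10 mM Tris at pH 8.3, 2.5 mM magnesium chloride, 0.45% NP-40 and 0.45% Tween 20. Add fresh proteinase K to 0.1 mg/mL. The enzyme and detergents together open the animal and free its DNA.
2. Dispense 5 µL into each PCR tube and label it with a plate number, so that every result leads back to living progeny.
3. Pick one mother into each tube and check under the microscope that she is there, because a missed transfer gives a blank lane. Include a wild-type worm and a known carrier to identify the bands, and a buffer-only tube to reveal contamination.
4. Freeze at −80°C for at least 10 minutes to help crack the cuticle.
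5. Incubate at 60°C for 60 minutes to digest the tissue.
6. Heat at 95°C for 15 minutes. This inactivates the proteinase K, which would otherwise attack the polymerase.
7. Use 1 µL of lysate in a 25 µL PCR with primers flanking the deletion, so that both alleles can amplify.
8. Separate the products on an agarose gel. A homozygous mutant gives only the band 400 bp shorter than wild type, whereas a heterozygote gives both bands.
9. Keep the candidate plates and test several offspring from each, because preferential amplification of the short product can disguise a heterozygote.

These samples need neither milling nor an RNA integrity check.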